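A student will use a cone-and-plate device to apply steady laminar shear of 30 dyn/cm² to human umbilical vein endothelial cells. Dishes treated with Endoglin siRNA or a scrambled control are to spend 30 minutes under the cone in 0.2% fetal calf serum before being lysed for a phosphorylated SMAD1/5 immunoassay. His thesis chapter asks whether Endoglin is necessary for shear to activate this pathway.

**1. What should he expect, and why won't it settle his question?**

He should expect less phosphorylation in the knockdown dishes. That outcome, however, depends on the medium and the moment of sampling. In 20% serum, the two groups are indistinguishable at 30 minutes, although a slight effect or sufficient residual Endoglin can't be ruled out. After 24 hours of shear in 20% serum, the knockdown cells have considerably more phosphorylated SMAD1/5. His design reveals only the first of these three outcomes, and generating the laminar shear with a cone does nothing to widen it.

**2. Which dishes should he run?**

The most important are both siRNA groups in full medium, made with 20% serum and 50 µg/mL endothelial cell growth supplement, and harvested after 30 minutes and 24 hours. Before the long exposure, he should bring the cone up to speed over 2.5 hours. He also needs unsheared 24-hour dishes of both groups in that medium, and should confirm Endoglin depletion at each time.

He should then keep his original starved pair and add another starved pair given about 1 ng/mL BMP9. This separates ligand supply from the other effects of starvation. Multiplying a typical serum BMP9 content of 0.5–15 ng/mL by the serum fraction gives 1–30 pg/mL at 0.2% and 100–3,000 pg/mL at 20%, whereas ALK1 responds half-maximally near 50 pg/mL. His own bottle could lie outside that range, which is why he adds ligand directly.

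**3. How should he act on the readings?**

A late increase counts as flow-dependent only if knockdown raises the signal more under the cone than at rest, since prolonged depletion alone might produce it. If BMP9 cancels the early deficit, he should fix the ligand dose in subsequent work. If only 20% serum cancels it, he should continue in full medium. Unless the deficit persists in all three acute conditions, he should write that Endoglin's contribution depends on the medium, and report each time point separately.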